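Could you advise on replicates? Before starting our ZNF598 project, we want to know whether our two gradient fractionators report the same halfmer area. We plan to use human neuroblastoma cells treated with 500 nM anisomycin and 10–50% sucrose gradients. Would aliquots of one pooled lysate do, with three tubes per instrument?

A halfmer shoulder is defined only by its position, and particles with different origins can pile up at one position. That misleads when the area is attributed to a single pathway. Anisomycin halfmers persist in ZNF598 knockouts, possibly through stalled initiation, which is why that protein's activity is scored from polysomes, 60S and 80S.

Your shoulder may well be mixed too. However, every tube receives the same mixture, and you are asking only whether two instruments measure it alike. Its origins cannot change that answer.

Go ahead with the pooled lysate. Load equal amounts, spin all six tubes together, apply the same integration boundaries, and compare the difference between instruments with the scatter among tubes.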